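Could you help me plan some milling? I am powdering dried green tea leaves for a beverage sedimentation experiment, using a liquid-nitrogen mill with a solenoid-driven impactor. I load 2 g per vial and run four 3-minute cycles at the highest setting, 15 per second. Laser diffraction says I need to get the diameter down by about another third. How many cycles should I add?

Try slowing the impactor before adding any. In these mills, a midrange rate can produce much finer powder, while size at top speed can stall however long you grind.

Keep your 2 g load and present timing, and run fresh leaves at 8, 10, 12 and 15 per second. Pick the rate with the smallest surface-weighted mean, reported as D[3,2]. Then adjust cycle length at that rate, stopping where the gains level off. Support for this comes from dried root, so verify your choice and the neighboring rates on separate batches of tea.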